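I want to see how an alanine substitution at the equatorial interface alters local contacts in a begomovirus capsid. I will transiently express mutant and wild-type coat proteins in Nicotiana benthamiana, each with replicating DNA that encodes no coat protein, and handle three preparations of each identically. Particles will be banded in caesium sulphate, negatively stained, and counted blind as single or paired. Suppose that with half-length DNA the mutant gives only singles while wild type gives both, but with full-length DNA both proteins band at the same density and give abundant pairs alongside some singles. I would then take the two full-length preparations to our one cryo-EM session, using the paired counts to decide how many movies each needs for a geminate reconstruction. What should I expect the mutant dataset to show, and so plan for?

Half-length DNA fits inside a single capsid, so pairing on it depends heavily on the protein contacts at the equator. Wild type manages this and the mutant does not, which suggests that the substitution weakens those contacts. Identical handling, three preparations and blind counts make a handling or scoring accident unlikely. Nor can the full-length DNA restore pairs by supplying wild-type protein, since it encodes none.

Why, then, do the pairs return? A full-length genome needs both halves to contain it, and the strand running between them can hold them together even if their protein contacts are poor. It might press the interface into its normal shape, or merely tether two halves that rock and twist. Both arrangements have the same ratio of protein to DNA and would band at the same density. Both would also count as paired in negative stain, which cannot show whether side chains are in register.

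Stain can, however, show whether there is a fused junction at all, if I score its shape. Here I am relying on what has been observed experimentally in geminivirus particles. True geminates have a straight dividing line across their whole width, but expressed coat protein, including wild type, also packages full-length DNA as two rounded, separate shells lying together. Mutants unable to build the interface can produce plenty of these doubles and still band normally. That knowledge is qualitative and limited, and the DNA tether itself is only inferred.

Given the complete loss of pairing with half-length DNA, I expect the mutant dataset to show doubles and singles, with few or no geminates. Budgeting from paired counts could spend my only session on an interface that is absent.

I will first rescore the existing images blind as geminate, double, single or ambiguous, using wild type to fix the criteria. Finding no geminates among 300 mutant particles would put their frequency below about 1%, and I would then drop the mutant geminate reconstruction. Each preparation will receive movies for that purpose only on the strength of its true geminate count.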